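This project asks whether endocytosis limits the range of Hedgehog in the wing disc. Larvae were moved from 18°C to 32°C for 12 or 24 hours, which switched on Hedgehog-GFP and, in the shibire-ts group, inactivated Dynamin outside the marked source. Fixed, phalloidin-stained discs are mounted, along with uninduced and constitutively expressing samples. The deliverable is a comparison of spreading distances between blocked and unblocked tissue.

**Sampling depth.** Distances will come from full-depth stacks, including the lumen, at 0.5 µm spacing. This choice matters most. Basal membrane accumulation is characteristic of discs that expressed Hedgehog before the block. Protein induced together with the block instead forms apically biased puncta, so a basal slab would estimate range from an unrepresentative remainder. XZ projections will guide the display planes, which we expect to be apical and subapical.

**Detection.** Thresholds will be set so that uninduced discs yield few particles, starting from a minimum volume of 0.03 µm³. Overlying peripodial cells will be checked for expression.

**Endpoints.** We will measure each particle's shortest three-dimensional distance to the source and divide binned counts by that disc's total. We will compare per-disc medians, 90th percentiles and fractions within 8 µm, since the tail can lengthen without a clear median shift.

**Checks.** Evidence for the apical bias is qualitative, so we will inspect induced and constitutive discs side by side. Continuous basal labelling in induced discs will prompt a check for leaky expression.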